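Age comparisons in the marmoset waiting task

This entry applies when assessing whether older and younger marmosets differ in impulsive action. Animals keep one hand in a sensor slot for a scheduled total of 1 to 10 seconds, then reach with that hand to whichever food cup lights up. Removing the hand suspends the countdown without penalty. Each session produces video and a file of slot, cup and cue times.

1. Classify all withdrawals before the cue. Score a quick return without a cup visit as a premature initiation, and an early cup visit as a false alarm. Treat both as primary outcomes. Canceled reaches cost little and can be several times more common, so cup visits alone may hide an age difference.

2. Set duration cutoffs while blind to age. Remove sensor flicker and prolonged disengagement, but consult video, because harsh filtering deletes real initiations.

3. Calculate events per trial for each animal. Count every event, since one trial can contain several. Exclude correction trials, which depend on earlier errors.

4. Plot both rates against scheduled hold. Analyze short and long holds separately, choosing the boundary before comparing ages. Plentiful easy trials can swamp an effect confined to long waits.

5. Test age, hold category and their interaction, accounting for sex and repeated measures. Include litter if prenatal treatments are involved. Verify that a few animals do not drive the result, and compare completed trials and mean reaction times to screen for learning, motivation or movement problems.

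6. Assess attention separately, because wrong choices and omissions may be scarce. For each animal and hold category, calculate reaction-time skewness as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³]. Here x is a reaction time, n is the trial count and s is the sample standard deviation. Make sure high values reflect more than one slow trial.

7. Report both impulsivity outcomes. Similar false-alarm rates alone cannot establish similar impulse control.

This approach rests on limited rat evidence from unpenalized, cumulative holds and may not transfer if withdrawal is punished. Check the frequency of each event type in our colony, and record activity independently when hyperactivity is a competing explanation.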